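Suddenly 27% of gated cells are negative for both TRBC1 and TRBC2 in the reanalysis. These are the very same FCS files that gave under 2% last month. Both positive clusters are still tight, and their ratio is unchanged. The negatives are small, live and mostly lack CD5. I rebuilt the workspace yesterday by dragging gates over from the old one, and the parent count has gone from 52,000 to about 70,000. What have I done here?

You've most likely lost the CD3 gate from the hierarchy, or dropped the TRBC plot onto the wrong parent. Small, live, CD5-negative cells with neither TRBC fit NK and B cells. The numbers agree too: 18,000 extra events out of 70,000 is 26%, almost exactly your new population.

Compare the full gating path in both workspaces for one file, then display CD3 on the double negatives. If they are CD3-negative, move the TRBC gates back under the T cell gate. If the hierarchy is already right, the CD3 gate is probably letting negatives through, so check its position, channel, axis scaling and compensation matrix, since dragging gates may not bring those settings along. If they turn out to be CD3-positive, look for a missing TCRαβ or γδ exclusion gate.

You should get back to about 52,000 cells and under 2% double negatives. Apply the fix to the whole group and re-export any statistics from yesterday. If it still won't match, work from a copy of the old workspace, and save that as a template for next time. Your FCS files are unharmed.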